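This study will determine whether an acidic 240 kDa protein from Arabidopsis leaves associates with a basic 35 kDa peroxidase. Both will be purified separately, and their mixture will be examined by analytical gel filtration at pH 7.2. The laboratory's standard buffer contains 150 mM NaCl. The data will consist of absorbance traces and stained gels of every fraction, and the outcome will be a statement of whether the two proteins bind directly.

We will run the mixture and each protein alone at both 5 and 150 mM NaCl, provided neither aggregates. Salt can hide charge-driven binding: adenovirus hexon and lactoferrin stay together at 5 mM but largely separate at 10 mM, although other pairs may differ. Only co-elution on gels will count, because free peroxidase could stick to the resin. Co-elution in both buffers will keep us at standard salt, while co-elution in neither will prompt a solution assay. Binding seen only at 5 mM will be confirmed without resin and reported with no claim of physiological relevance.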